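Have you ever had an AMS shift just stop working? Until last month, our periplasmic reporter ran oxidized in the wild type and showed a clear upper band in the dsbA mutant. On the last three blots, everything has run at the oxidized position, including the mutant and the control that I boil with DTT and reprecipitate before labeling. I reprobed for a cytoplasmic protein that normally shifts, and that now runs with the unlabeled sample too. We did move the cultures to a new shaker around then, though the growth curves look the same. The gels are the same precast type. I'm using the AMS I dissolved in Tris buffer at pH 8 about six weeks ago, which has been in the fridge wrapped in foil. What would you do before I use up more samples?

Your AMS has almost certainly hydrolyzed. Maleimides lose their thiol reactivity over hours to days at pH 8, and neither foil nor refrigeration will preserve them for six weeks. Losing the shift in both the DTT control and the cytoplasmic protein points to failed labeling and clears the shaker.

1. Dissolve fresh powder just before use, at 15 to 20 mM in 100 mM Tris pH 7.5, 1% SDS and 1 mM EDTA. Let the vial reach room temperature before opening it.
2. Reduce some spare lysate with DTT, precipitate with 10% TCA and wash twice with cold acetone.
3. Split it between fresh AMS, old AMS and no AMS. Incubate in the dark for an hour at 37 °C, then blot them side by side. A shift with only the fresh reagent settles it.

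If fresh AMS also fails, spot the resuspended sample on pH paper, since residual TCA stalls labeling, and wash the pellet more thoroughly, since leftover DTT consumes AMS. After that, try a new vial.

For future runs, keep the powder desiccated at -20 °C or freeze single-use aliquots in anhydrous DMSO. Any unlabeled TCA pellets in the freezer should still be usable, but I wouldn't relabel samples dissolved in the old AMS, because their unprotected thiols may have oxidized.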